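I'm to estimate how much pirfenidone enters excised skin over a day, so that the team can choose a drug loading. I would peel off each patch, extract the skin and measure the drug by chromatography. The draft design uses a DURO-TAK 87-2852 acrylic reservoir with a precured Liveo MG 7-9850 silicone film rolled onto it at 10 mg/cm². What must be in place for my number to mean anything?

The whole patch has to come off. This silicone, rolled onto this pirfenidone reservoir, stays behind on peeling. Any drug in that residue would count as skin uptake and could mislead our loading choice.

I'll therefore spread the liquid silicone, mixed 1:1 and degassed, over the dried acrylic and cure it there at 80 °C for 20 minutes. That process still sheds at 10 mg/cm², so I'll use 18, which scarcely alters release. When trial strips leave a glove free of residue, I'll begin the uptake experiment.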